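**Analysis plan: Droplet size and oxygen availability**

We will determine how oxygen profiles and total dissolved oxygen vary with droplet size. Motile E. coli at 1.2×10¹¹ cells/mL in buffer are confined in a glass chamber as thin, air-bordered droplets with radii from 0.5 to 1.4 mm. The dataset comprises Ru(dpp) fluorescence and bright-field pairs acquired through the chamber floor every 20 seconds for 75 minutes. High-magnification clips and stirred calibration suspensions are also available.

We will convert fluorescence only in the motile shell, after locating the core independently in every frame and designating it inferred anoxic.

**Rationale.** Bacteria deprived of oxygen lose motility and collect on the floor. This deposit attenuates fluorescence, which the calibration interprets as oxygen. Stirred standards do not recreate it, and depth-averaged transmission may not correct it. The bias has not been quantified, but if a dye is 7.5 times brighter without oxygen than in air, losing half the light would make zero read as about 15% of saturation.

**Segmentation.** From diffusivity D, saturation concentration c_sat, density n and uptake k of about 4×10⁴ molecules per cell per second, the penetration length L = √(D·c_sat/(k·n)) is approximately 250 µm. We therefore expect cores at every size. We will delineate them in bright field and establish immotility from the clips. Masks will never be carried forward, since cores can emerge quickly and later shrink. Frames lacking one will be converted in full.

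**Quantification.** Background-corrected shell intensities will be averaged in bins of distance from the edge, with the dense outer band flagged for possible scattering. We will normalise to air saturation, F = I/I_air, and compute c/c_sat = (F₀/F − 1)/(F₀ − 1), taking F₀ from the anoxic standard. An empirical curve will replace this if quenching departs from linear Stern–Volmer behaviour. Totals will include only the shell. Edge values will be unconstrained, as slow transfer from air can depress them.

**Validation.** We will compare initial shell widths with L and check that oxygen is near zero where each core begins. Apparent increases beyond that point will be treated as artefacts, because no oxygen crosses glass. We will state that core anoxia rests on shell profiles, motility loss and transport modelling, and that confirmation would require a technique such as lifetime imaging.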